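To establish whether the nutrient L-serine prolongs yeast survival, one can compare it with its mirror image, D-serine, which cannot replace it nutritionally. At high doses, however, D-serine also extends life, for unknown reasons, and the comparison understates the benefit.

Likewise, artificial saliva serves to carry product extracts onto sheets of oral cells. Even a salts-only recipe can raise the inflammatory signal IL-8, an unexplained response that may bury the product's own. Both blanks imitate the treatment.

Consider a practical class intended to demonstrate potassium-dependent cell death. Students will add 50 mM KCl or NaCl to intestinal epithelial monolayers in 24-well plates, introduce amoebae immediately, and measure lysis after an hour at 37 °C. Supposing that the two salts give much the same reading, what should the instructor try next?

Here too the blank is given at a high dose, where its own activity could erase the contrast. Like D-serine or saliva, NaCl is active: at 50 mM it prevents most killing, as does choline chloride, though why is unsettled. With both readings near the floor, students would wrongly call the protection nonspecific.

The instructor should go lower. Dilute all three salts twofold from 50 to about 1.5 mM, and express killing relative to unsupplemented wells. Compare the concentrations that halve killing, expecting KCl to be roughly three times as potent as NaCl. Confirm with potassium sulfate at matched potassium, then give the class a dose where the curves separate widely, probably near 12 mM.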